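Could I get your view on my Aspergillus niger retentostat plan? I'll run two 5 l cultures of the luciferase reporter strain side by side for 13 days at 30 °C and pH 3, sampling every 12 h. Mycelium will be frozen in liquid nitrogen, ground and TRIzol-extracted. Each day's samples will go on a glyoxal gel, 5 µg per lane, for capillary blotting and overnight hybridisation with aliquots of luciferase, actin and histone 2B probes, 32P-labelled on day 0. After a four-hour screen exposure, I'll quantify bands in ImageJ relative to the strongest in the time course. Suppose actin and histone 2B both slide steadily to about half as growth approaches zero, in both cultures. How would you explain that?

Let's draw the timeline and mark what changes along it. Growth slows, and it would be reasonable for a fungus making fewer new hyphae and nuclei to need less actin and histone message. But we also have a second clock running, because the probes are labelled once, on day 0, and each day's blot uses an older aliquot.

Phosphorus-32 has a half-life of about 14.3 days. That leaves us about 71% of the starting activity on day 7 and 53% on day 13. With equal aliquots and a fixed four-hour exposure, a perfectly constant transcript would therefore slide steadily to about half, which is the whole effect we are trying to explain. Radiolytic damage to the stored probe could add a little more. Scaling to the strongest band preserves that slope, and the second culture agrees because it shares the same ageing probes.

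We might also ask about loading, since 5 µg of total RNA is mostly ribosomal and ribosome content changes with growth rate. However, falling ribosome content would by itself tend to raise a constant message's share. Variable transfer between blots would mostly give us scatter. Neither predicts two different genes falling together by just the amount that decay requires.

So we should read this as probe decay, with both transcripts probably staying roughly constant per microgram of RNA, and not as evidence of downregulation near zero growth. We can correct each signal by multiplying it by 2 raised to the power of t/14.3, where t is the days from labelling to exposure, and we should expect the curves to flatten. Luciferase needs the same correction, since an apparently flat signal would really mean nearly a doubling. Better still, we can keep the samples at −80 °C and blot, hybridise and expose the whole time course together, with a common reference RNA on every membrane.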